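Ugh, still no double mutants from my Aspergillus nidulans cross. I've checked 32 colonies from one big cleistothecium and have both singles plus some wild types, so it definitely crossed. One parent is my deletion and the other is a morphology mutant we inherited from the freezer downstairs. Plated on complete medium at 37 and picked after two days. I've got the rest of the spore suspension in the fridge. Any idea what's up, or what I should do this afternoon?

My bet is that the doubles are slow or temperature sensitive, and you picked before they appeared. Unlinked genes should give about eight in 32, so zero is unlikely to be chance. This afternoon I'd do the following.

1. Put the original plates back in the incubator, and look under a dissecting scope for tiny colonies between the big ones.
2. Replate the suspension at about 50 colonies per plate, with several plates each at 25, 30 and 37°C. Include both parents' supplements, since complete medium can fall short, and add a set with 1 M sucrose or 0.6 M KCl, which rescues many wall and polarity mutants. Streak both parents alongside.
3. Count your wild types, which are the reciprocal recombinants and should be as common as doubles. Around ten suggests that doubles are being lost, whereas only two or three suggests linkage, so screen 100 to 200 more.
4. Check how you scored them. One phenotype may mask the other, so PCR the morphological mutants for the deletion if you went by eye.

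Give the new plates five to seven days and pick the smallest colonies deliberately. If the deletion has a selectable marker, select for it and look for the morphology. If the morphology singles stay scarce too, ask whether that strain was mutagenized, since linked damage or a rearrangement may be killing spores of that class, and scale up your screen to match their observed frequency.

If you still find only arrested germlings and plenty of wild types, suspect synthetic lethality, and test it by putting your gene under the alcA promoter in the morphology mutant.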